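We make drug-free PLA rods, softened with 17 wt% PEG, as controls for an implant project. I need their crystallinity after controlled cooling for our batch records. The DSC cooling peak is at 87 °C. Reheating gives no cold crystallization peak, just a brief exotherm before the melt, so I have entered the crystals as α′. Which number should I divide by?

Use the α enthalpy, 45.7 + 0.74T − 0.0011T² J/g, with T in °C. Divide the cumulative cooling heat per gram of actual PLA by it at each temperature, and record the maximum.

With this much PEG, α can crystallize below 100 °C. Your exotherm may come from a little α′ formed gradually on reheating, so assign only that gain to α′. Applying α′ to the cooled rods would overstate crystallinity by roughly a third. The assignment is inferred at your composition, so verify it by diffraction before reheating.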